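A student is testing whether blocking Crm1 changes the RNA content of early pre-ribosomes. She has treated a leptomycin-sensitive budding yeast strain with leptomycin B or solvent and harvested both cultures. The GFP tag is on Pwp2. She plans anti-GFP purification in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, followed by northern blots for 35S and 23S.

Recovered RNA reflects the amount originally associated with the bait, multiplied by the fraction surviving purification. When Crm1 is the bait, that fraction can approach zero in this buffer, which calls for phosphate/NaCl with EDTA, fluoride, vanadate and NP-40. Here Crm1 is only the drug target. The beads hold Pwp2, an ordinary 90S factor whose association survives standard conditions. It follows that she should proceed with her planned buffer. She should check bait capture and untagged background, then compare bound-to-input ratios for 35S and 23S between treatments.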